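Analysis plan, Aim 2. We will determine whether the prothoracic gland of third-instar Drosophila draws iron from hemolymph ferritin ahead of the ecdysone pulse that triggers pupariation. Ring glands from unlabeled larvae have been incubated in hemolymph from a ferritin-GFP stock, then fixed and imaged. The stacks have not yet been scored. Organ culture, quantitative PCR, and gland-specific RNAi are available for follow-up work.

The primary endpoint will be relief of iron starvation. Blank GFP images will be recorded as inconclusive, because ferritin probably carries only about one tag per thousand iron atoms, and the tag may impede uptake.

Recipients will have gland-specific AGBE knockdown, which causes functional iron starvation while sparing vesicle traffic. Wild-type glands have no deficit to correct. We will culture brain-ring gland complexes for 24–48 hours in Schneider's medium with hemolymph from iron-supplemented or iron-chelated donors. Rescue is defined as a fall in both red heme-precursor fluorescence and Alas transcript relative to medium alone.

Further arms will receive ferric ammonium citrate or hemolymph from transferrin-1 knockdown donors. Normal fat body will be the positive control, and knockdown fat body must fail to rescue. Evi5-deficient recipients, whose trafficking is impaired, should resist rescue.

We will implicate ferritin only if rescue requires iron-fed donors, persists after transferrin depletion, and is not matched by free iron. That conclusion will be indirect, leaving other carriers, endocytosis, and uptake by healthy glands unresolved.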